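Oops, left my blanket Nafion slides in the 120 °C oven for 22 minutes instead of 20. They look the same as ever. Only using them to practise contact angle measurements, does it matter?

No, two extra minutes at 120 °C won't matter, so let the slides cool and carry on. Read each drop at the same time after placing it and use a fresh spot, because Nafion's contact angle changes as it takes up water.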